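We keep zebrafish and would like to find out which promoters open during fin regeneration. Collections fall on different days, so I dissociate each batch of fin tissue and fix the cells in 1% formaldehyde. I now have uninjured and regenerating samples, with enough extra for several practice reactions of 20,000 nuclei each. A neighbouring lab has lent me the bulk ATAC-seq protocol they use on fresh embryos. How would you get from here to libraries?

A quick run of the borrowed protocol could give weak promoter peaks that you would wrongly blame on the fins. Its 37 °C tagmentation is meant for native nuclei, whose transcription start site (TSS) enrichment drops with heat. Once nuclei are fixed, 55 °C can instead make enrichment about one and a half times as high. That expectation rests on limited human cell evidence, so test it in fish.

Divide your extra nuclei into replicate 30-minute reactions at each temperature, unshaken. Reverse crosslinks with SDS and proteinase K for 15 hours at 65 °C and 1,000 rpm, then purify, amplify and sequence.

For each library, take the ratio of peak aggregate TSS coverage to coverage 2 kb away. Weigh it alongside mitochondrial share and nuclear reads in pooled peaks, although the latter may hardly move.

If promoters sharpen at 55 °C, use it for both uninjured and regenerating fins. You may gain at CTCF sites too, but anticipate slightly less enhancer coverage and more mitochondrial reads. Set minimum depth by dividing your nuclear read target by the non-mitochondrial fraction.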